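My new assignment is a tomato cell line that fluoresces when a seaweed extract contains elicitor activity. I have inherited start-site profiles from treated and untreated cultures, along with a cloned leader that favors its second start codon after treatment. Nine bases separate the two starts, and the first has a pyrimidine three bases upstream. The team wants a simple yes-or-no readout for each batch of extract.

That pyrimidine at −3 suggests a weak first start. Some ribosomes will pass it even in resting cells, so merely moving it out of the reporter's frame could make inactive batches look positive.

I will replace its context with an adenine-rich one carrying a purine at −3, and also lengthen the gap with five histidine codons. I should not count on either edit alone to silence the background. One additional base makes 9 + 15 + 1 = 25, leaving the first start out of frame. The switch need not depend on a weak start or on the gene's own coding sequence, so I can attach the reporter directly at the second start. The rest of the leader stays intact, and the junction must contain no new start or decoy-frame stop.

The approach comes from one leader with an unknown mechanism, and tomato may differ. I will test mock against a known elicitor by fluorescence and immunoblot, checking that mRNA stays level. If it leaks or responds poorly, I will change the spacer three bases at a time and retune the context.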